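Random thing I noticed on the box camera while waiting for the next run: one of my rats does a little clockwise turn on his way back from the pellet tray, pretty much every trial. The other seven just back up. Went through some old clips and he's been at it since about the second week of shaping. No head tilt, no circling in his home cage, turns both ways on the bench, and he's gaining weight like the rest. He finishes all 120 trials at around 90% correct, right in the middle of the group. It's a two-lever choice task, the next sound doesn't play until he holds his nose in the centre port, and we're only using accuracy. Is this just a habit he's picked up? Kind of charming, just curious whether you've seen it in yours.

Yes, it sounds like just a habit. I don't have rats of my own, but little rituals like this are well known in operant boxes. He probably happened to turn that way early in shaping, the next pellet followed, and the move became part of his routine. It often gets called superstitious behaviour, though it may simply be his way of getting from tray to port without reversing.

The things that would make circling a concern are a head tilt, circling outside the task, turning only one way or losing weight, and you've already checked them all. It shouldn't affect your data either, since the centre hold puts him back in position before each sound and his accuracy matches the group's.

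I'd leave him to it, and save a good clip for lab meeting.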